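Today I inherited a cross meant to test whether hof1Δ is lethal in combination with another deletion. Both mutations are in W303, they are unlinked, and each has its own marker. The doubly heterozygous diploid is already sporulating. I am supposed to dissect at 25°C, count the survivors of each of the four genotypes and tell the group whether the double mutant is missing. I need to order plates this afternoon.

The routine order would be YPD, but that would make missing double mutants meaningless. In W303, hof1Δ alone kills spores on rich medium at 25°C. Most survive at that temperature on synthetic glucose medium, so the leaner plate is the gentler one here.

I will order nonselective synthetic complete glucose plates, dissect directly onto them and keep all later patching and scoring on synthetic medium at 25°C. Before interpreting any absent doubles, I will check that each single mutant appears about as often as wild type.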